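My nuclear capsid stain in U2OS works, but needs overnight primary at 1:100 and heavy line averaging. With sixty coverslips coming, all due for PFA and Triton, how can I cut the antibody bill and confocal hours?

I'd try exposing more epitope before committing the sixty. Assuming this is HIV-1 or a derived vector, nuclear capsid is coated in CPSF6 and often stains poorly after PFA and Triton alone. If cytoplasmic particles are much brighter than nuclear ones in your existing images, masking is the likely bottleneck.

Either treatment below may be enough in U2OS, but some cell types need both, so pilot them against your current method on spare coverslips:

- Fix in 4% PFA for 10 to 15 minutes, then extract in methanol at -20°C for 10 minutes. This is the simplest change, though it spoils phalloidin staining and can dim fluorescent proteins.
- Give live cells 15 µM PF74 for the last 30, 60 or 120 minutes to displace CPSF6, with and without the methanol step. Use the shortest effective pulse. It can open capsids, expose viral DNA and move complexes out of nuclear speckles, so skip it if those or CPSF6 association are your readout. It may also make nuclear spots disappear, so compare counts with a DMSO control, ideally using an independent particle marker.

Test each at 1:100, 1:300 and 1:1000, keeping the overnight incubation because it helps dilute antibody work. Include uninfected cells, and choose the most dilute condition that keeps nuclear spots clearly above background. If no treatment helps, try a bright, highly cross-adsorbed far-red secondary. Tyramide amplification is a good fallback if you only need counts.

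You can also save by inverting 12 mm coverslips onto 25 µl drops on Parafilm in a sealed humid box. Sixty then need 15 µl of stock at 1:100, or just 5 µl at 1:300.

On the confocal, image one field with averaging of one, two and four, and take the lowest that preserves your spot counts. Restrict stacks to the nuclei, with roughly 100 nm pixels and 0.3 to 0.4 µm steps, and run saved positions unattended. A spinning disk will be faster still, if you have one.

Finish the pilot before fixing the main batch, since PF74 cannot be added afterwards, and use one protocol throughout, as better staining may raise your counts.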